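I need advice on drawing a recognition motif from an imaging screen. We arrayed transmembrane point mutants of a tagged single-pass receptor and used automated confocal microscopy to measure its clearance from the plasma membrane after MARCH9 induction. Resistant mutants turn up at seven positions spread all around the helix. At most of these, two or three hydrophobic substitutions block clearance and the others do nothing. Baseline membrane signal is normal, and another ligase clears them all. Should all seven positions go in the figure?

What stands out is that your hits circle the helix and depend on which residue you introduced. That suggests interference. At a recognition site, nearly all nonpolar or weakly polar substitutions should hurt, with further effects three, four and seven residues away. Normal expression and clearance by another ligase do not settle this, because interference can be specific to one ligase.

Before drawing anything, make one more receptor whose entire hydrophobic segment is polyvaline of the original length. Leave the boundary anchors, neighboring regions and cytoplasmic lysines intact. Image it beside the wild type, with and without each ligase. The test is only informative if it assembles and reaches the surface comparably.

If MARCH9 clears it normally, the replaced side chains are dispensable and do not belong in a motif. A polyleucine version can check any native valines. If only the other ligase clears it, a sequence requirement is supported, and you can restore candidate residues to look for rescue, which may be slight. For now, caption your hits as substitutions that prevent clearance.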